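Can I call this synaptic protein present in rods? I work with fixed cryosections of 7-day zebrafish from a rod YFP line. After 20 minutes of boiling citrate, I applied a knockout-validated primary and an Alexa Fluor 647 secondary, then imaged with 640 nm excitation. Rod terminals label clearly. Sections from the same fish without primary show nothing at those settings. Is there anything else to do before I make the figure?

Yes, you can call it present, and you can go ahead with the figure.

The time to worry in a line like yours is when the antibody is read in the reporter's channel. YFP may remain fluorescent after citrate boiling, even though GFP can be quenched by it, so with a 488 secondary the rods could glow without any target at all. Not every lab sees the same survival. If you ever want green for an antibody, check first by comparing treated, unstained sections with treated non-transgenic ones.

You used Alexa Fluor 647, however, and 640 nm light does not appreciably excite YFP. However much reporter remains, it cannot explain those terminals. Your control comes from the right animals and shows that the signal requires the primary, while the knockout validation covers specificity.

Present the stained and no-primary sections with identical acquisition and display settings, state the retrieval conditions, and describe the labelling as you normally would. You have no reason to restain or add a bleaching step.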